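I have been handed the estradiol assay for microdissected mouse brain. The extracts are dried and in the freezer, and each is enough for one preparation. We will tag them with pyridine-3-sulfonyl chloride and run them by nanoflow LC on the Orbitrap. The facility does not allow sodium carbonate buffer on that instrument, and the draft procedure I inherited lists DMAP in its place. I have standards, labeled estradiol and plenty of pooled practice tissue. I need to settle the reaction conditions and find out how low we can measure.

The choice of base matters most here. DMAP is the familiar catalyst, but with this reagent I should expect somewhat under half the product that carbonate gives. At the same noise, that more than doubles my quantification limit, whichever mass analyzer I use. Labeled estradiol would correct the concentrations without bringing back any signal. Even with dansyl chloride I would lose about a third. DMAP does work with the activated aryl fluoride MPDNP-F, but each reagent needs its own choice of base.

I will use quinuclidine, which should match the buffer. It is a stronger base than DMAP and may deprotonate the phenol better, although that explanation is unproven. The evidence for this ranking is narrow, so I will check it on the practice tissue.

First, I will add the sulfonyl chloride and quinuclidine free base in acetonitrile to dried, spiked extracts. I need enough base to neutralize the HCl released, and another equivalent if our reagent is the hydrochloride.

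I will begin at 60 °C for 15 minutes. Those are dansylation conditions, so I must confirm them by varying base concentration and time in replicates until the signal levels off.

A poor reaction can level off too. I will therefore derivatize equal amounts of estradiol in carbonate buffer and desalt both sets identically. My relative yield is 100 × (product area with quinuclidine)/(product area with buffer), and I want about 100%. These must be absolute areas, since a co-derivatized standard shares any loss and hides it in the ratio. If I need to claim complete conversion, I must also measure leftover estradiol.

Next, I will infuse preformed derivative after the column while injecting a reaction blank. A dip at its retention time would reveal ion suppression. Finally, I will send the early-eluting base to waste and establish the quantification limit in brain matrix.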